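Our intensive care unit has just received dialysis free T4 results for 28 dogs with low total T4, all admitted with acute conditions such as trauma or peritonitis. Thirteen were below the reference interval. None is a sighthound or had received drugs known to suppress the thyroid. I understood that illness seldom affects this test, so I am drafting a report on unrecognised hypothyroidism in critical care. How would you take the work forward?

Begin by recalling the dogs once they have recovered, two to four weeks after discharge, and repeating their thyroid tests. Normalisation without supplementation supports euthyroidism, while persistently low values need further investigation. Illness alone can lower both hormones, so hold the diagnosis until then.

The test's reassuring reputation comes partly from figures that include dogs with normal total T4. Among sick euthyroid dogs selected as yours were, the normal share may be as low as about 40% or above 95%. Your 15 of 28 could therefore occur without any hypothyroidism.

That span rests on little evidence, and the differences between laboratories remain unexplained. Check it by requesting your laboratory's figures for critically ill euthyroid dogs with low total T4. Record the kit, reference interval and storage history too, since the same sera can be classified very differently under different conditions. Send the rechecks to the same laboratory, thawed no more than once.

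For the report, give the proportion of confirmed euthyroid dogs with normal admission free T4 and its exact binomial interval. Call a result borderline if its shortfall is less than the lower limit multiplied by the coefficient of variation there.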